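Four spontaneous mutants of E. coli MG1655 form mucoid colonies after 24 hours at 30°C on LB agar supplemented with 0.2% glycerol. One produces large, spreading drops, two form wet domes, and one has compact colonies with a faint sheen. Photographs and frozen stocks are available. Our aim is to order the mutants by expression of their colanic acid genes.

Rank the mutants by *wza* transcript level, using a harvest shown to retain their cells. The photographs cannot supply the order. Spreading slime can mainly represent shed polymer, and the compact mutant could have much higher expression while keeping its capsule attached.

Grow independent cultures of each mutant and MG1655 in the same supplemented LB at 30°C. Take exponential and stationary samples and analyze them separately, since the order may change.

Test sedimentation before collecting RNA. After spinning 1 ml for 10 minutes at 3,300 × g, calculate turbidity at mid-depth as a fraction of the unspun value. Persistent cloudiness suggests anchored capsule, and decanting would throw those cells away. Rule out viscous medium by checking that diluted cells still resist and that added wild-type cells sediment. If resistance appears, lyse whole culture for every strain.

Run RT-qPCR for *wza*, the second Rcs readout *rprA*, and 16S rRNA. With efficiencies near 100%, relative expression is 2^(−ΔΔCt), where ΔΔCt is the mutant's target-minus-16S Ct difference less that of the parent. Report the ranking with confidence intervals.

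To interpret the colonies, measure where the polymer ends up. For the total, boil whole culture for 15 minutes, clarify, digest protein and nucleic acids, dialyze, and determine fucose against standards using sulfuric acid and cysteine near 400 nm. For the shed portion, process the clear top zone from unboiled culture spun for 30 minutes at 15,000 × g. Do not filter it, because 0.45 µm membranes can retain free polymer. Divide shed by total fucose and treat the remainder as cell-associated.

Finally, confirm that an *rcsB* or *wcaJ* deletion eliminates mucoidy and poor sedimentation together. Do not presume that the compact mutant will rank first. Support for that pattern comes from few strains, and behavior in broth may differ from that on agar.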